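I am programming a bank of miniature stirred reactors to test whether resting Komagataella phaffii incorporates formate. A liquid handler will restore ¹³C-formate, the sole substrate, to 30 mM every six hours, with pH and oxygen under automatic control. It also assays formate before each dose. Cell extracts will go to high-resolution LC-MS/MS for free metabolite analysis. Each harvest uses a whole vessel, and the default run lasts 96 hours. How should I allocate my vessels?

Free metabolite pools turn over, so their labelling reflects recent assimilation and can fall with time. Automatic dosing and better mass resolution do not change that. Resting cells get little energy from formate and probably starve, after which unlabelled biomass carbon dilutes the pools. Your default endpoint could therefore understate incorporation.

Assign your main replicates to about 24 hours, with matching unlabelled vessels. Have the software calculate consumption as (concentration after the last dose − current concentration) / (elapsed time × cell density), and bring the harvest forward if that rate drops sharply. Use spare vessels at 2 hours to locate entry points and at 72 hours to measure any loss, since the timing is only roughly established.

Quench in 60% methanol near −27 °C, filter rapidly, and extract in hot 75% ethanol. Correct for unresolved natural isotopes other than the metabolite's own carbons, then normalise the areas. Where controls match theory within 5%, count M+0 decreases exceeding both that measured error and replicate scatter. Start with serine and methionine, including fragments without the carboxyl carbon, because refixed ¹³CO₂ can label that position.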